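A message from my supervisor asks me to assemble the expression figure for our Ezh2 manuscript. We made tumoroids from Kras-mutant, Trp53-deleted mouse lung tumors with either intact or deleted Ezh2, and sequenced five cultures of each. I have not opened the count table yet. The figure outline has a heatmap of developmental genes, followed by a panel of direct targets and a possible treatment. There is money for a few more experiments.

My first instinct is to fill that heatmap with Hox genes, but I would be borrowing an expectation from flat cultures. In these lung tumoroids, as in the tumors, Hox genes should be off with or without Ezh2. The small share of H3K27me3 that survives deletion sits largely on promoters, including Hox, Sox and Nkx. The figure should be planned around lineage genes that shed the mark, with Foxp2 as my leading candidate.

So I begin with the unfiltered table. Row scaling could turn a few stray Hox reads into a dramatic block of color. If the counts are negligible, I will write "unexpressed" and leave out the ratios. To show that the knockout is real, I need EZH2 protein and total H3K27me3, because quiet Hox genes cannot tell me that it failed.

The spare money should buy RNA-seq of matched monolayers and freshly sorted tumor cells, plus cell cycle measurements. Every system gets its own genotype comparison. Merging them could hide programs that move in opposite directions. EZH1 may preserve the mark better in slowly dividing tumoroids, but I must label that as speculation.

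The target panel needs an H3K27me3 map from the tumoroids themselves. A gene earns a place if its peak disappears or at least halves and its expression rises in both tumoroids and sorted tumors, with log fold change over 0.5 and FDR under 0.05. Adding back normal EZH2 should then turn it down, while a catalytic mutant should leave it up.

For treatment, BET inhibition is worth trying in 3D and in mice, as the null cells' extra sensitivity may not show on plastic. Exposure times should match between culture formats.

The discussion must admit that this Hox behavior is known from just one model and could partly reflect medium. Other tissues, EZH2 inhibitors, and Eed or Suz12 knockouts would each need their own counts and maps.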